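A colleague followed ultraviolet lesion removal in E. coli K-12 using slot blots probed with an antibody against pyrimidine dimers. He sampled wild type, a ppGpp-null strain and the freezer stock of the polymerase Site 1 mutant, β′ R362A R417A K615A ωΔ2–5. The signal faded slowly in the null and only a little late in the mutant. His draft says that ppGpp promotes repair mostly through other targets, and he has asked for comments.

Repeat the blots with β′ K615A I619A D622A Q623A, keeping ω intact. This removes guanine packing and recognition, and brings damage sensitivity close to that of ppGpp-null cells. The freezer allele, chosen from low-resolution structures, mostly loses phosphate contacts and can hide much of the site's contribution.

Establish loss of binding before interpreting any small delay. Mix increasing concentrations (C) of purified elongation complexes with 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C). Expect a rough wild-type Kd of 17 µM and pocket-mutant binding too weak to fit, and watch for precipitation above 12.5 µM. Include the freezer allele, whose residual binding is plausible but unconfirmed.

Collect samples within 40 minutes of irradiation, because mutants largely catch up by an hour. Also combine the pocket allele with the null, since this polymerase pauses less by itself. The combination should be no worse than the null alone. Other targets may contribute, especially at low doses, but these blots cannot show that they dominate.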